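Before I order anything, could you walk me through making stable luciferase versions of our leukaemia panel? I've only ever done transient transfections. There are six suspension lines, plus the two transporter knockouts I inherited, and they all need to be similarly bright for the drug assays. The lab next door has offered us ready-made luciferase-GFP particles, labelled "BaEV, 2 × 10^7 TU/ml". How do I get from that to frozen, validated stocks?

Pilot, transduce, sort and bank, allowing about a month. First identify those knockouts: BaEV enters through SLC1A5, and human SLC1A4, its listed alternative, admits very little vector. If either line lacks SLC1A5, higher doses are unlikely to compensate, so order VSV-G particles and use them throughout. Losing SLC1A4 alone shouldn't matter.

1. Get lentiviral biosafety approval and test for mycoplasma.
2. Try MOIs of 0.5, 2 and 5 per line, knockouts included (2.5, 10 and 25 µl per 100,000 cells at that titre), on RetroNectin, spinning at 800 g for an hour at 32°C. Change medium next day.
3. Read GFP at 72 to 96 h and expand wells around 20 to 30% positive, favouring single copies.
4. Sort pools using the same narrow GFP window.
5. Check luminescence linearity against cell number, growth, drug response and STR identity.
6. Freeze ten vials each and test a thaw.

Brightness will still differ, so normalise to each line's vehicle control.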